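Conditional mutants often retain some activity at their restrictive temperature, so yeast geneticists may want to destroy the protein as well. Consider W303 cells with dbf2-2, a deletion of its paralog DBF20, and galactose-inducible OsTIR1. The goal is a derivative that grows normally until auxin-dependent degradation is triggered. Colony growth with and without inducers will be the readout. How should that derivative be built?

Direct tagging assumes that an uninduced degron costs nothing, which fails here. Growth requires kinase activity above a threshold. Deleting DBF20 removes the backup, dbf2-2 weakens what remains, and one or three C-terminal miniAID repeats push it below that threshold without induction. Since shortening the tag fails, the threshold must be lowered. Dbf2 promotes Cdc14 release, so the dominant CDC14-TAB6-1 allele, which loosens Cdc14 anchoring, reduces the requirement without abolishing it. Therefore, introduce that allele first and add 3×miniAID second. The resulting cells grow, yet galactose plus auxin still stops proliferation.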